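Controls built to be inactive sometimes mimic the effect under study, and subtracting them then removes real signal.

Neurobiologists silence fly neurons with tetanus toxin and use a disabled version for comparison. The disabled protein can itself weaken a larva's attraction to pheromones, possibly through toxicity, so normal attraction and the total deficit are both underestimated.

Fluorescent tension sensors report force as a longer glow. A version lacking one anchor is meant to define zero, but can outlast the working sensor, perhaps through unintended attachments. Tissue under tension then appears to have less than none.

The molecular details differ, but each zero is displaced.

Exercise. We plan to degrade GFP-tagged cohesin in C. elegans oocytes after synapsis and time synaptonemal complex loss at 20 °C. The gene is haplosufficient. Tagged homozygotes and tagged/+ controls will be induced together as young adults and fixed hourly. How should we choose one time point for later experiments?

Solution. The reference animals undergo destruction too, so any response of theirs is deducted from the effect. Like the disabled toxin and anchorless sensor, they are only presumed inert. The widest gap might mark the hour before they start to deteriorate, and understate the full response.

In fly oocytes, destroying one allele's cohesin can give about half the full phenotype despite haplosufficiency. The cause is unproven and reports conflict, so in worms this is a suspicion to test. Add degrader-free siblings of both genotypes throughout the time course, treat induced heterozygotes as a partial-loss group, and choose the hour by comparing homozygotes with their degrader-free controls.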